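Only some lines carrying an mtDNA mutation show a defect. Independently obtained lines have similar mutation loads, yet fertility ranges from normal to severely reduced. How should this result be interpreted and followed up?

The mutation at that load is not enough by itself to explain the infertility. Most likely its effect depends on nuclear background, although the rest of the mtDNA may matter, especially if the lines came from different maternal stocks. The affected lines could also carry an unrelated defect. I'd follow up in this order:

1. Confirm the differences side by side. Match age, diet, temperature and density, and cross each sex separately to wild-type partners, using about 20 pairs per line. Score mating, offspring number and embryo survival to locate the failure. Start with the two most and two least fertile lines.

2. Test nuclear background with reciprocal crosses between these extremes, followed by backcrossing females to males of one common strain. Allow about six to ten generations and monitor load throughout. If the lines converge, nuclear differences were responsible. If the defect stays with the maternal lineage, look to mtDNA or another maternally transmitted factor.

3. Sequence the whole mtDNA while the crosses run. Independent lines can differ in haplotype, deletions or secondary mutations, including off-target edits. Any variant that separates affected from fertile lines is a candidate, even a common polymorphism, because one that is harmless alone can expose or suppress a mutation in another mitochondrial gene. Test it both alone and with your mutation, for example by remaking the mutation in a maternal stock that naturally carries the variant.

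4. Measure load and copy number in the gonads or gametes of individuals whose fertility you scored. Similar averages in other tissues can conceal germline differences, and near a threshold a few percentage points matter. If fertility tracks the amount of wild-type mtDNA, dosage may explain the spread.

5. If these are insects, test for Wolbachia early, because it also passes maternally and affects fertility. Clear it from all lines and allow several generations of recovery before retesting.

The decisive test of a nuclear effect is mutant versus wild-type mtDNA of the same haplotype in both a severe and an unaffected nuclear background. Infertility only with mutant mtDNA in the severe background shows an interaction worth mapping, whereas infertility with either mtDNA points to an independent nuclear defect. If crossing is impractical, selectively lower the mutation load in an affected line and look for rescue.

Report every line, using lines as your replicates, and keep backups of the severe ones, since routine propagation selects for suppressors.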